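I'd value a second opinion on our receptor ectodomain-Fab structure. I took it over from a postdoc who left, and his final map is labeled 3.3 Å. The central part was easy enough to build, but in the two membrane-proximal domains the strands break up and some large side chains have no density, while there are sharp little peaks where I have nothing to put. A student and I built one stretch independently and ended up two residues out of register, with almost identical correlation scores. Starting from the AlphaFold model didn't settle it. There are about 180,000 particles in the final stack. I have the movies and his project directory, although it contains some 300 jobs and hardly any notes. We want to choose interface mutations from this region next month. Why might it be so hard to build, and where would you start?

My best bet is that those domains are mobile, resolved much worse than 3.3 Å, and oversharpened by a B-factor suited to the core. That would explain both the broken strands and the stray peaks. Overfitting from a tight mask comes next, then preferred orientation.

Start by tracing the final job's inputs backward to the unfiltered half-maps and mask. Look for local or flexible refinement, AI enhancement or merged stacks, since these can produce misleading detail or resolution. If he used 3D Flex, check the unmasked FSC for a high-resolution plateau or rise, which suggests overfitted noise even when the masked curve looks clean. If there is one, use his map only for docking, filtered well short of the onset. Then remove duplicates and run a fresh non-uniform refinement with new half-sets, a 30 Å low-passed reference and a generous soft mask. You shouldn't need the movies yet.

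Calculate local resolution and directional FSC, and compare several sharpening levels. Strands that reconnect with gentler sharpening implicate the B-factor, peaks that vanish after re-refinement at matched sharpening suggest overfitting, and streaking along one axis points to orientation bias, which may need tilted data. If the domains are simply blurred, try focused classification without alignment, then local refinement including a neighboring domain.

Treat both registers as unproven, since correlation barely distinguishes them at 4 to 5 Å. Fit AlphaFold domains individually, anchoring on disulfides, glycans and aromatics. If it's still ambiguous next month, choose mutations that distinguish the two models, with expression and folding controls.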